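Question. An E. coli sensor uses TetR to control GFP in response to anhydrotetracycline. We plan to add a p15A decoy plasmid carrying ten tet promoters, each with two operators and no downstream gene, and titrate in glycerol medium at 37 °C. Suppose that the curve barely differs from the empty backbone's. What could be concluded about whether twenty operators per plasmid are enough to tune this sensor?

Model answer. The conclusion sought concerns a number of binding sites, but the experiment presents them in only one setting, where other machinery also acts on the DNA. Identical sites can capture different amounts of protein in different surroundings. One possible reason is that transcription initiation disturbs binding, and a promoter can initiate without any gene to transcribe.

Here all twenty operators lie within working promoters. The experiment will therefore understate what twenty operators can do, and we might wrongly decide that TetR is too abundant for a short decoy to matter. The result would show only that this particular array has little effect.

At equal count, bare operators separated by spacers sequester TetR in E. coli more effectively than operators inside intact promoters. The explanation is unproven, since spacing may also contribute, and no conversion factor is known. To answer the question, build twenty bare operators on the same backbone, with varied 10–30 bp spacers, no sigma factor binding elements and a downstream terminator. Titrate this beside the promoter array and the empty backbone, adding lower inducer concentrations. Stronger sequestration should appear as more leak, lower fold induction and a lower half-maximal concentration.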